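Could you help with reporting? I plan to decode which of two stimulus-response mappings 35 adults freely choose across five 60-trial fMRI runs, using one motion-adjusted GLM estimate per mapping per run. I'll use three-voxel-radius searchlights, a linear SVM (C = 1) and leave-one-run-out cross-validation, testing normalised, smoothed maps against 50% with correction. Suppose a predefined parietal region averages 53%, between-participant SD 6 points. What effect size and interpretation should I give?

Your mean is 3 percentage points above chance, and dividing by the between-participant SD gives a one-sample Cohen's d of 0.50. The standard error is about 1.01 points, so t(34) is about 2.96, with a two-sided p of about 0.006.

Because choices are free, I would first consider whether unequal trial counts could move chance away from 50%. However, you have one estimate per mapping per run, so training and test sets stay balanced, and holding out whole runs keeps them separate. A rarely chosen mapping gives a noisier estimate, but that mainly costs sensitivity and is unlikely to create this effect unless preferences are extreme.

The mappings might also differ in difficulty or response time, which a classifier can exploit even if the direction differs between people. That would need a dependable difference within participants, and nothing you describe suggests one if the mappings are comparable and use the same stimuli and responses. A quick response-time comparison is enough to support your wording.

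Finally, ten test estimates per person make any single searchlight's accuracy coarse. Averaging across a region reduces that noise, so an SD of 6 points is plausible. It does mean that d describes the consistency of decoding in this pipeline, including its smoothing, rather than the strength of the neural code. Since the region was predefined, its mean is not inflated by peak selection.

I would report a mean accuracy of 53% (SD 6, 95% CI 50.9 to 55.1%), t(34) = 2.96, p = 0.006, d = 0.50 (95% CI roughly 0.15 to 0.85). Interpret it as modest but statistically reliable information about the chosen mapping in parietal activity patterns. It does not show that most individuals are decodable or that the region causes the choice. Report the corrected searchlight map separately.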